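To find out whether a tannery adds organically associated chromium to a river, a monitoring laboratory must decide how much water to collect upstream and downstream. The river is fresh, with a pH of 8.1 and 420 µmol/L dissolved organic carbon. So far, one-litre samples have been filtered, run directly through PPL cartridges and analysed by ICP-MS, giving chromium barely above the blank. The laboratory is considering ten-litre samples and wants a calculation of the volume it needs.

The volume follows from what produces the signal. Let C be the water's organic carbon concentration, E the fraction of carbon extracted, and R the chromium per carbon in the extract. A volume V yields V × C × E × R of chromium. If Q is the amount needed in the eluate for reliable measurement above the blank, then:

V = Q/(C × E × R).

Raising V is an expensive answer. Ten litres contain 4.2 mmol of carbon and need over 4 g of sorbent, while most ligands, being charged at pH 8, still pass through with their metals.

Acidifying to pH 2 changes the denominator. Protonation raises E about fourfold, so yield improves unless dissociation cuts R to a quarter or less. Even copper, whose ratio halves, comes out ahead. For chromium, E × R rises tens of times, so one acidified litre should supply more than ten untreated litres.

The exact gain is poorly established, so determine it locally with replicates and blanks at both pH values. Prepare the acidified set as follows.

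1. Filter, withhold aliquots for carbon and total chromium, and adjust to a measured pH of 2 with trace-metal-grade HCl.
2. Treat 1 g of PPL with methanol and then 0.01 M HCl, and load one litre slowly.
3. Flush with two cartridge volumes of 0.01 M HCl, dry under nitrogen, and elute with at least 5 mL of methanol, weighed to establish its volume.
4. Evaporate an aliquot to dryness, add 1 M nitric acid with a rhodium internal standard, sonicate for 10–15 minutes, and run ICP-MS.

The blank-corrected yield per litre, Y, estimates C × E × R. Collect at least Q/Y litres, using the lower site's Y and allowing a gram of sorbent per millimole of carbon.

Compare the sites as chromium extractable by PPL at pH 2. Acid may redistribute chromium or promote chromium(VI) reduction, so test inorganic spikes before attributing a downstream excess to complexes present in the river.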